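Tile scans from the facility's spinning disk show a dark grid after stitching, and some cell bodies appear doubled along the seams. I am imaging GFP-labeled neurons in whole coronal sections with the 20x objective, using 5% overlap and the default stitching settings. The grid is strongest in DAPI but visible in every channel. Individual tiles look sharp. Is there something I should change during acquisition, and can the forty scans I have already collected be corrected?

The grid is most likely uneven illumination, while the doubled cells indicate misregistration from too little overlap. Your forty scans are probably recoverable if you kept the raw tiles.

Apply flat-field correction separately to each channel, using BaSiC in Fiji to estimate shading from many tiles. Then restitch in Grid/Collection Stitching or BigStitcher with computed overlap and linear blending, applying the same positions to all channels. Check one scan before batching. If doubling persists with a consistent offset, ask the facility to check pixel calibration and camera rotation, and exclude any unfixable seams from counts.

For new scans, use 10 to 15% overlap and collect a dark frame plus a uniform fluorescent reference for each channel. If DAPI still fades badly at the edges, crop to the central field.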